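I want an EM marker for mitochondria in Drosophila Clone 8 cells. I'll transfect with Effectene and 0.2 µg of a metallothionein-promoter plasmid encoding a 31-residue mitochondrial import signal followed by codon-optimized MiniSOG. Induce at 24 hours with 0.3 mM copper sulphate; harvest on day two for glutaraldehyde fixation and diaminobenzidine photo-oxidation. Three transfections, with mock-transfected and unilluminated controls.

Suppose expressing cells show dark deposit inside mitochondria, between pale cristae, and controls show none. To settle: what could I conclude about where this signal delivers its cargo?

Illuminated MiniSOG generates singlet oxygen, which polymerizes diaminobenzidine very close to the protein. Osmium makes that polymer electron-dense, so the deposit marks the compartment holding the tag. The blank mock-transfected and unilluminated controls show that it needs both MiniSOG and light, excluding endogenous mitochondrial oxidation of diaminobenzidine as the source.

The space between cristae is the matrix, whereas the crista interiors are continuous with the intermembrane space. Dark material between pale cristae is therefore the matrix pattern. Delivery to the intermembrane space would darken the crista interiors and the rim, and an outer membrane location would outline the organelle.

Could MiniSOG itself be redirecting the fusion? Here there is no full-length partner whose folding or assembly could be disturbed, only an import signal, with MiniSOG as its cargo. The signal remains free at the N-terminus, where the import machinery reads it, and MiniSOG is a small soluble protein with no mitochondrial targeting sequence of its own. Interference would be expected to leave label in the cytosol or at the mitochondrial surface, and would hardly carry it across two membranes. That concern does not affect this result.

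The 31-residue signal is sufficient to deliver its cargo to the mitochondrial matrix in Clone 8 cells, and the construct works as an EM marker for that compartment.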